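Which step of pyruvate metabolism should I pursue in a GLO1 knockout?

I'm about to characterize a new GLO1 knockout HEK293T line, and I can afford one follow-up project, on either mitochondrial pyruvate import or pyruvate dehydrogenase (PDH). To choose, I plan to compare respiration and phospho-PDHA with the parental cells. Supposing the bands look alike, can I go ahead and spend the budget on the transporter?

Measure PDH activity itself before you commit the money. Cells lacking GLO1 can lose activity with no visible gain in PDHA phosphorylation, so matching bands could send you after the wrong step. Respiration won't resolve it, because other fuels contribute. The picture isn't consistent from one lab to the next, so confirm what your clone does.

1. Grow knockout and parental cells to the same density, and use each harvest for both the blot and a mitochondrial lysate. Read NADH formation in the lysate, subtracting a no-pyruvate blank and including 0.2 mM GNE-140 to shut off lactate dehydrogenase. This is the comparison that matters most. It won't tell you flux in live cells, but lysis bypasses the transporter, so a lower rate locates a defect in PDH.

2. Run PEG exchange on matched samples and probe for DLAT, another subunit of the complex. Cysteines that were reversibly oxidized show up as shifted bands. Budget several hours.

3. Treat both lines separately with vehicle, dichloroacetate to inhibit the PDH kinases, or the antioxidant Trolox at 4 mM for 1 hour. Then repeat the paired measurements. The deficit from GLO1 loss remains under dichloroacetate, while Trolox brings activity back. Trolox also trims phosphorylation a little, so interpret the two drugs together.

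Why can PDH be inhibited when the blot looks normal? The complex has a second brake, oxidation of DLAT cysteines, which needs no change in phosphorylation. For peroxide the cause is clear, since changing three of those cysteines to serine removes the inhibition. For GLO1 loss, the antioxidant rescue and the inverse relationship between oxidation and activity support the same explanation.

If activity and phosphorylation shift in opposite directions, you can go on using the blot for direction. If both are unchanged, import is a reasonable project. If activity is lower and phosphorylation is no higher, report the activity and spend the budget on PDH and DLAT oxidation.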